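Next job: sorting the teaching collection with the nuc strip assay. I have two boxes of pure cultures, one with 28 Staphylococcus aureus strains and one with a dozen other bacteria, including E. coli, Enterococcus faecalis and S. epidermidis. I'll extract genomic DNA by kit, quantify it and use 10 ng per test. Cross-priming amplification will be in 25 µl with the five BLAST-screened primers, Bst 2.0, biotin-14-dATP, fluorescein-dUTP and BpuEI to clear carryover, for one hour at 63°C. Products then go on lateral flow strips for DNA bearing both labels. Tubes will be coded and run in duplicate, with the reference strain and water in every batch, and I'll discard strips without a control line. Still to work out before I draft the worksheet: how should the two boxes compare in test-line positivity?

Let's follow the DNA from colony to strip. Some stays behind in unlysed cells, especially with staphylococci, but we quantify after extraction, so every tube still gets 10 ng. That is roughly two to three million genomes, far above what this amplification should need. Essentially all S. aureus carry their species-specific nuc, while the nuclease genes of relatives such as S. epidermidis are too divergent to fit a well-chosen primer set.

Next the DNA meets BpuEI. Provided the primers supply its recognition site and we allow a digestion step near 37°C, it cuts old amplicons. Cuts elsewhere in the genome don't matter, and the enzyme should die quickly at 63°C, sparing new product.

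Now the labels go into whatever Bst makes, so could mispriming on E. coli DNA give us a line? The strip certainly couldn't tell the difference. But an isolated mispriming event gives a little product and goes no further. To rival the true reaction, it must become exponential, which needs several primers landing in the right order and orientation on one short stretch. With screened primers at 63°C, that is unlikely. Primers amplifying each other is more plausible, but that needs no template, so a recurring problem would also show in our water tubes.

Finally, everything runs up the strip. Leftover nucleotides each carry only one label, so they can occupy binding sites but cannot bridge the gold particles to the test line. They could weaken a signal, but our reference strain would reveal that, and this much template should give abundant product.

So we should see a clean split, with all 28 S. aureus strains positive and all 12 others showing only the control line. We can draft the worksheet on that basis, with the reference strain positive and water negative in each valid batch.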